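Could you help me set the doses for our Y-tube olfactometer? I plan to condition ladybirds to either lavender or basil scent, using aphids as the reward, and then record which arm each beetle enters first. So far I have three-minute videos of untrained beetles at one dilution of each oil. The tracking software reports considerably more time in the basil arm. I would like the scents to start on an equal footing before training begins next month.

Most people would dilute the basil until the arm times agree. However, time reflects both how many beetles enter and how long they remain. If basil mainly makes them linger, you will weaken it until fewer enter, and your apparently neutral pair will send untrained beetles to lavender first. That could pass for learning in the lavender group and conceal it in the basil group.

The bias can be large. With lights, expect UV matched on time to draw only about a third of walking honey bees first. Longer stays are the likely but unproven cause, and you will need to check the size for scents. Here is my plan.

1. Calibrate on first entry, since that is what you will score. This matters most. Fix the entry line and trial length now.
2. Offer each scent alone and count the fraction of entrants that walk out again. A difference warns that time and first entry will balance at different doses.
3. Run the pair at several concentration ratios, alternating sides. Fit the basil-first fraction against log ratio and select the 0.5 point. Also fit (basil time − lavender time)/(basil time + lavender time) to see how far away its zero lies.
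4. Verify your selection on unused beetles. Set a margin beforehand, such as 0.40 to 0.60, and require the whole confidence interval to fit inside it.
5. Plot the fraction of beetles in each arm every second. An early lavender lead that basil later overtakes signals opposing biases, and any time match would then apply only to that trial length.
6. If the two balance points differ, further dilution will probably just exchange biases. Choose another scent pair, or compare trained beetles with the first entries and time courses of controls.
7. Give those controls the same scent exposures without aphids, since familiarity itself may change preference.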